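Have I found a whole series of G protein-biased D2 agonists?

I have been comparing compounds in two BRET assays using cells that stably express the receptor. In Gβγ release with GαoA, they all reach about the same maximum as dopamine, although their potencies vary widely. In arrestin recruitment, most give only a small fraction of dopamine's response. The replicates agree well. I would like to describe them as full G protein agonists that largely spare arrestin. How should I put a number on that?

Best answer: D2 can couple to GαoA so efficiently that barely active compounds produce the sensor's entire response. Even a ligand that looks silent in cAMP may match dopamine. Your pattern is therefore compatible with weak, unbiased agonism.

With a slope of one, the fractional plateau is τ/(1 + τ), where τ is efficacy. Raising τ from 10 to 100 only moves it from 91% to 99%.

Reports from different groups are mixed, so test your own cells with aripiprazole. If it equals dopamine, use Gαi1 or arrestin to rank efficacy.

For bias, collect curves at matching times with controlled GRK2 levels, then fit each pathway globally:

Y = basal + (Em − basal)(τA)^n / [(τA)^n + (A + KA)^n]

A is concentration and KA is the functional dissociation constant. Share the system maximum Em and slope n among agonists. Within each pathway, subtract dopamine's log(τ/KA) from each compound's. The difference between those values across pathways is your number, and it supports bias only if it differs significantly from zero. Repeat with Gαi1, since apparent bias can depend on the G protein chosen.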